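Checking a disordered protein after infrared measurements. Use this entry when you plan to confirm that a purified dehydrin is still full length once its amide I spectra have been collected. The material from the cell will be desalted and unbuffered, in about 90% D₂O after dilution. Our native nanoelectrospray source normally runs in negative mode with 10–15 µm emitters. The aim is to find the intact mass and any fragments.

1. Switch to positive mode, or exchange the sample into H₂O. With our usual negative-mode setup, this much D₂O suppresses or erases many protein and peptide signals, so intact material could seem to have been destroyed.

2. Allow for retained deuterium when assigning masses, because exchanged protein is heavier.

3. If negative mode in D₂O is required, use an emitter of about 1 µm. This gives resolved peaks from isolated protein at nearly 90% D₂O. Search for fragments as in step 1, since the benefit isn't established for peptides.

4. Before interpreting a missing peak, run matched H₂O and D₂O aliquots with the same buffer conditions, concentration, emitter size and settings. A drop much greater than isotope broadening predicts means the solvent is distorting the result.

Why does the signal fall? Sodium adducts increase in D₂O even after desalting, and they probably divide the signal among many peaks, although poorer spraying or desolvation could be the cause instead. The steps are the same whichever is right. Judge integrity from the positive-mode or H₂O spectrum.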